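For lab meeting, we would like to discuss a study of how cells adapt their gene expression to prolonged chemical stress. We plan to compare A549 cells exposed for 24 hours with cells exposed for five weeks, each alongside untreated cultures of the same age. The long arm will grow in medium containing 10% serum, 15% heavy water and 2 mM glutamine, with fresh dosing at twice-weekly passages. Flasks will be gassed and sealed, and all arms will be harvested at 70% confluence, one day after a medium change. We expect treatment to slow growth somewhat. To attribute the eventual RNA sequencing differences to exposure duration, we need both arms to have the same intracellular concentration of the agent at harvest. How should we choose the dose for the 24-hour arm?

The agent here is the heavy water, so we need to ask whether a day at 15% leaves cells with less of it inside than five weeks does. With many drugs it could, because they accumulate slowly, become trapped in organelles or get pumped out as cells adapt. Heavy water crosses membranes essentially as ordinary water does, and cell water exchanges in seconds to minutes. Cells have no way to concentrate or exclude it appreciably, so even a change in aquaporin expression would alter only how quickly they reach the same level.

Could slower growth matter? It would if division were diluting the agent, but water exchange is enormously faster than division. Metabolic water is also negligible beside the volume of medium with which the cells equilibrate.

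We might worry more about the medium drifting, since heavy water exchanges with the moisture in a humidified incubator. But our flasks are sealed, and both arms are harvested one day after a medium change, so they have the same small opportunity for loss. Repeated dosing won't build it up either, because replacing 15% medium with 15% medium leaves us at 15%.

What will differ is the deuterium built into proteins, lipids and DNA, which rises with synthesis and turnover. The five-week cells should be more fully labelled. That is a consequence of exposure duration, though, and so belongs to what we are studying. If we raised the short arm's dose to compensate, we would make its intracellular heavy water concentration higher and introduce the very confound we want to avoid.

So we should use 15% heavy water for the 24-hour arm too. We can give both treated arms the same batch of medium at the final change, a day before harvest, and gas and seal them as planned. We should expect their cell water to be at essentially 15% in both cases, and we can be very confident of that without a dose-finding experiment or an intracellular measurement.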